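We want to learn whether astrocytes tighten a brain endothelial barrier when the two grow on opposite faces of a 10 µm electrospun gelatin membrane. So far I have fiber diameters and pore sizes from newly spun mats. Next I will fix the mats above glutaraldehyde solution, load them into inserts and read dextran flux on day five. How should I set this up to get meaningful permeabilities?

Secure the pores first: moist fixing vapor can weld gelatin into a sheet that itself restricts dextran. Electrospin a 175 µm polyvinylpyrrolidone base, add your gelatin, and fix them together over 25% glutaraldehyde for 90 minutes, enclosed in a hood. The base turns filmlike, apparently absorbing the moisture, while the fibers above retain their form and width. Clamp before wetting, dissolve the base, quench and wash. Support for this approach is limited, so check micrographs and cell-free flux for backed and bare membranes before attributing anything to astrocytes.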